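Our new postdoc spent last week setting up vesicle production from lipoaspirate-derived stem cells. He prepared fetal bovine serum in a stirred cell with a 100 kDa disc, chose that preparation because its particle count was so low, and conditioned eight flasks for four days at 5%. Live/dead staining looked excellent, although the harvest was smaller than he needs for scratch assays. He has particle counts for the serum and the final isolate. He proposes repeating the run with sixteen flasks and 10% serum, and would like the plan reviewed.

The serum treatment should change before he scales up. He selected it on cleanliness alone, but only a little over a tenth of serum protein typically passes a 100 kDa disc, and growth factor activity drops substantially. Adipose cells can respond by growing poorly and yielding fewer vesicles. Live/dead staining misses this because a cell that has stopped dividing still stains as alive. Going to 10% is an unreliable remedy, as some cultures manage and others still lag.

Precipitation with polyethylene glycol (PEG) removes a similar share of particles at the cost of only about half the protein. I recommend this sequence.

1. Bring the serum to 10% PEG 6000 with a sterile 50% w/v solution. Multiply serum volume by c/(50 − c), where c is the desired percentage, to get the addition. For 120 mL, that is 30 mL.
2. Refrigerate at 4°C overnight, then pellet the precipitate at 1,500 × g for 30 minutes.
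3. Pass the supernatant through a sterilizing filter and make 5% medium, remembering that this equals 4% undiluted serum.
4. For every lot, calculate particle removal over protein loss, both as dilution-corrected percentages. Expect roughly two, versus roughly one for the disc. If depletion falls short, explore 10–16% PEG and stop at the first level that suffices.
5. Before committing sixteen flasks, count cells through day four in the new medium and in 4% untreated serum. This is the most important check, particularly as the procedure has only small-scale support from one laboratory.
6. Isolate particles from cell-free medium in parallel. Subtract that count from the harvest for yield, and divide the harvest by it for purity.
7. Give the scratch assay both a cell-free isolate control and a PEG-only control.

The medium may carry 0.5% PEG, with unknown consequences for vesicle production, cargo and uptake. If he must avoid it, an 18-hour spin of 25% serum at 120,000 × g can also preserve growth, though it leaves more bovine particles.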